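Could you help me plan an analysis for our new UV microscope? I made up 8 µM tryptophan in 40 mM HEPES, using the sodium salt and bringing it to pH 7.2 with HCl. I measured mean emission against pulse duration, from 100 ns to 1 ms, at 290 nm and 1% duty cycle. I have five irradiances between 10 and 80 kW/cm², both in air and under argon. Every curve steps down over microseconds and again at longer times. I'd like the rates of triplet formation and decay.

Curves like yours arise because molecules accumulate in dark states during each pulse and recover between pulses. Longer pulses allow more accumulation, so the normalised fluorescence falls around each state's relaxation time.

That reading can fail for tryptophan in unbuffered acid, where slow, light-driven protonation changes apparently produce a rise at 0.5–10 µs that hides the triplet. Your solution contains 40 mM HEPES at pH 7.2, so proton exchange is fast and the carboxyl group is already deprotonated. You can analyse the data you have in the standard way.

1. Subtract the background, correct for any differences in total illumination time, and normalise each curve to its shortest pulses.
2. Divide each irradiance in W/cm² by the photon energy, 6.85×10⁻¹⁹ J, to obtain the photon flux Φ. Multiply by the absorption cross-section σ at 290 nm to get the excitation rate.
3. Set up a model containing a triplet, a radical that relaxes in about 60–100 µs, and one slower dark state.
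4. Write the triplet build-up rate below saturation as b = σΦ·τ·kisc, where kisc is the intersystem crossing rate and the fluorescence lifetime τ is about 3 ns. If kt is the triplet decay rate, the first step has amplitude b/(b + kt) and relaxes at b + kt.
5. Average the predicted fluorescence over each pulse and fit all the curves together. Share kisc throughout, but give the air and argon samples separate values of kt.
6. Inspect the residuals, and check that the triplet step deepens with stronger light and with oxygen removal.

Expect kisc near 28 µs⁻¹, with kt around 0.74 µs⁻¹ in air and 0.09 µs⁻¹ without oxygen. If kisc is far off, check your beam size and power calibration. If kt stays high under argon, look for an air leak.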